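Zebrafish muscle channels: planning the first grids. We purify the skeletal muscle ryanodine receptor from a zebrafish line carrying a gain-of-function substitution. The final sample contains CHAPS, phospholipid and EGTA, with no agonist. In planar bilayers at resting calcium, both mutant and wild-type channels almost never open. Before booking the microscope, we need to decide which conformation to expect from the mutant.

The detail that matters is CHAPS, which probably favors opening even with lipid present. A sensitized receptor can therefore freeze mostly open despite quiet resting recordings.

1. Record both genotypes with 2 mM ATP at 40 nM free calcium, because mild stimulation exposes hidden sensitivity.
2. If the mutant opens much more, plan for a possible open majority, because the preparation may supply a similar push.
3. Prepare and process wild type identically, because evidence from one mammalian mutation may not transfer to fish. Interpret class fractions only against that control.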